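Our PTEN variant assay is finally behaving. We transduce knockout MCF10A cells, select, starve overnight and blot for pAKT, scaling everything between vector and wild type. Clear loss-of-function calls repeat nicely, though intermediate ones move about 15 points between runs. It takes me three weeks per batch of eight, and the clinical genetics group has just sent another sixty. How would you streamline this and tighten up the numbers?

I'd move to 96-well phospho-flow, with PTEN linked to a fluorescent reporter. Your intermediate calls probably wander because of expression differences and blot quantification, and flow addresses both while letting you skip selection.

Order the sixty as sequence-verified clones in a PTEN-IRES-GFP lentivector with a modest promoter, since overexpression hides partial defects. Make virus in plates and aim for 20 to 30% transduction, so most positive cells carry one copy. The untransduced cells then provide an internal control in every well.

Three or four days later, starve overnight without serum, EGF or insulin, keeping density and timing fixed. Detach quickly, fix immediately in 2 to 4% formaldehyde for 10 to 15 minutes, permeabilize in cold 90% methanol, and stain for pAKT S473 and PTEN. Avoid quenching trypsin with serum, which restimulates AKT, and check that GFP survives the methanol. You can hold cells in methanol at minus 20°C and stain batches together.

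Collect at least 2,000 cells within a fixed GFP gate, divide their median pAKT by that of the negative cells, then scale between vector and WT. Gate on GFP because matching on PTEN would hide unstable variants. Put vector, WT, C124S, G129E and two of your intermediates on every plate, and run duplicate wells in three independent transductions. That's about two plates per run, and plausibly four to six weeks once you have constructs.

Pilot it on eight variants you've already blotted. If detachment squeezes the window, use an in-cell western or a pAKT/total AKT plate immunoassay on selected cells. Pooled sorting and sequencing becomes worthwhile if you expect hundreds more.

Since these are for clinical interpretation, include at least eleven classified benign and pathogenic controls in total, the ClinGen benchmark for moderate functional evidence. Set your cutoffs and an indeterminate zone from those before scoring the unknowns, and ask the geneticists to flag possible splice variants, which a cDNA assay will miss.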